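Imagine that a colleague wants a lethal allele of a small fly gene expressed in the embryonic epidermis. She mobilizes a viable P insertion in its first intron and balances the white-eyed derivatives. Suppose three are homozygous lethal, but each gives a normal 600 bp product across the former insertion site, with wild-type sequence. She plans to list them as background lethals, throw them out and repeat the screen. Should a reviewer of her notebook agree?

Most people would read across the insertion site first, as she does, and that establishes that the element is gone. It says nothing about DNA outside those 600 bp. A lethal excision with a clean site can still be an allele and can carry an indel of a few bases 1–2 kb away. Such indels are known only from one insertion, at *acal*, so she cannot assume the same distance or frequency. Longer products on a routine gel would not reveal them either.

She should cross all three lines, and the original insertion stock, to a deficiency that removes the locus. Where both line and parent complement, she can outcross and search elsewhere. Where only the line fails, she should test it against other alleles and neighboring genes, then sequence the entire gene and flanks from homozygous embryos alongside the parent. A unique change confirmed by a fresh PCR is a candidate, though it may be incidental. The reviewer should ask her to keep all three stocks until the crosses are scored.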